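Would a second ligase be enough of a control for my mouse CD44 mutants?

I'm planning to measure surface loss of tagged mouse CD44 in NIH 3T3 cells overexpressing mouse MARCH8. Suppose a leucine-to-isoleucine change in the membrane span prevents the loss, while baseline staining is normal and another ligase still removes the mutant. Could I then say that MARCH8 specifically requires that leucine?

You could say that the substitution selectively impairs downregulation by MARCH8. Your controls show that the protein reaches the surface and can still be removed. However, a conservative, well-expressed, ligase-specific mutant can be resistant even when the original side chain is unnecessary, so the stronger claim needs its own test.

Make CD44 with valine throughout the membrane span, keeping the length and neighboring sequence the same. Put it beside wild type and your isoleucine mutant, and stain after two days with or without MARCH8. From the geometric means, calculate 1 − (log P − log B)/(log M − log B), where P is with ligase, M is without, and B is untransduced background.

Should the new construct express badly, switch scaffolds and leave the question open. Should it express well and resist, check it with your second ligase, then restore the leucine and other candidates, watching for even partial rescue. Should MARCH8 still remove it, you have a susceptible protein that lacks the leucine, and you should drop the word "requires".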